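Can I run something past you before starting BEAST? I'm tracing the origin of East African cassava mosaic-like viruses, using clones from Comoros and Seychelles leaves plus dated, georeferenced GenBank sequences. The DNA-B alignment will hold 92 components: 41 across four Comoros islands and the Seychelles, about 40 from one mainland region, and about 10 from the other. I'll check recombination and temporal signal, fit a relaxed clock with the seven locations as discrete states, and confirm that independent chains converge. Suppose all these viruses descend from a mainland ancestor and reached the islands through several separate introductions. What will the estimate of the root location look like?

Let's draw the tree that this history would produce. We have mainland lineages spanning the deep branches, with several island clusters nested separately among them. A mainland root explains that with one move per introduction, whereas an island root generally needs extra moves back to the mainland.

Could sample size decide the result instead? The islands supply 41 sequences, but the model sees five states averaging about eight each, against mainland states of 40 and 10. The largest state therefore has a fourfold to fivefold advantage in tips. That can pull the root towards it, but under our supposition the pull is towards the mainland, where the ancestor really was. It matters for choosing between the two mainland regions, since ten sequences could easily miss the deep lineages that would identify the smaller one as the source.

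We should also ask whether movement erases the signal before we reach the root. As a rough illustration, 10 to 20 moves over 1,000 years of total branch length gives 0.01 to 0.02 moves per lineage per year. Basal branches of 20 to 30 years would then carry about 0.2 to 0.6 moves each, enough to add uncertainty while preserving information. They would need to approach a century or more for the estimate to flatten towards one in seven per location. A few separate introductions don't suggest that much mixing.

We should therefore expect most of the root probability on the mainland, probably led by the region with 40 sequences, with small shares on individual islands. Report the summed mainland probability alongside the nesting of the island clusters. Before naming a particular mainland region, subsample the larger one to about ten sequences and compare with runs using shuffled location labels, because it could lead even if the other region was the true source.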